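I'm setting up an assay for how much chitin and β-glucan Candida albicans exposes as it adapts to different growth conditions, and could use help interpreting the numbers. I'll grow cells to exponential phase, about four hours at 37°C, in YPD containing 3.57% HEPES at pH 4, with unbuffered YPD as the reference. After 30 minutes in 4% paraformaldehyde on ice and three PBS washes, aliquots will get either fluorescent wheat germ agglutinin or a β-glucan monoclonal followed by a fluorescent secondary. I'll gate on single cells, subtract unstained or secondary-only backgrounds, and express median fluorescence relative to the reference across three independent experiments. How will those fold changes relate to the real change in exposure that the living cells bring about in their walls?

Both probes are large and the cells are not deliberately permeabilised, so I read their signals as accessible chitin and β-glucan. My first question is whether acid could uncover those polymers without the cells doing anything. It would have to strip an appreciable part of the mannan coat within four hours. Yet pH 4 is only 0.1 mM in protons, and hydrolysing wall polysaccharides takes much stronger acid and usually heat. Even the acid-labile phosphomannan is normally released at around pH 2 near boiling. Candida also grows well at pH 4, so much of the wall at harvest will be newly built. I expect chemical erosion to be negligible, and both samples meet the probes in the same buffer after the same fixation.

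Next I consider that 3.57% HEPES is about 150 mM and is absent from the reference. It buffers only modestly at pH 4, but yeast growing on glucose tend to acidify their medium, so a short culture should stay acidic and well apart from the reference. The added osmotic load is mild for Candida, and any wall response to it would still be real remodelling. HEPES-containing YPD near pH 6 would only be needed to assign the change strictly to pH.

I also wonder about cell shape, since flow measures fluorescence per cell. A twofold rise from surface area alone would need cells about 40% wider. Both cultures should be predominantly yeast, and a shift that large would be evident in scatter.

I would take the fold changes as a fair relative measure of the exposure that the living cells produce, in direction and approximate size, with both signals most likely higher at pH 4. They describe probe-accessible polymer per cell rather than total wall content, and the plan can go ahead as written.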